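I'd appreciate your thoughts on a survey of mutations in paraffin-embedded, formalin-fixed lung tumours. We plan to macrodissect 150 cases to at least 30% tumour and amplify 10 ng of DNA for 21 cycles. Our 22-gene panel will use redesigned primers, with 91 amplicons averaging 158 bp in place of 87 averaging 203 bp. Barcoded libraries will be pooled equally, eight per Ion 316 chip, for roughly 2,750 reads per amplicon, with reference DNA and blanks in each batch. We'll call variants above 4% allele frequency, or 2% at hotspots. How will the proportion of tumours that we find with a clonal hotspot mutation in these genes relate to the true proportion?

If the survey gave the wrong proportion despite good reference DNA and clean blanks, the likeliest hidden cause would be the number of intact templates in each tumour extract. Reference DNA doesn't share each block's damage, and equal pooling can give a poor library a normal read count.

Too few templates could cause missed mutations. At 30% tumour, a clonal heterozygous mutation should make up about 15% of alleles. Ten nanograms contains roughly 3,000 haploid copies, and if only a tenth amplify, about 45 of 300 will be mutant, against six needed to reach 2%. Even with half the estimated tumour content, the margin is comfortable. Dropout becomes appreciable only with a few dozen templates or fewer. The shorter 158 bp amplicons make that less likely, and 2,750 reads leaves room for uneven coverage.

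The same shortage could produce false positives, because a single deaminated cytosine among 50 templates can read as a 2% C-to-T change. This may affect the worst blocks, but such calls generally sit well below the fraction expected for a clonal mutation and tend to arrive with many other low-level transitions.

The redesigned primers could also hide a hotspot by covering it, or lose an allele through a polymorphism at a binding site. The first is readily checked from the coordinates, and the second should affect few cases. Nothing given suggests a systematic gap.

The observed proportion should therefore be close to the true proportion for the hotspots covered, with perhaps a few misses in badly degraded specimens. Clonality should be judged against tumour content, and low-level transitions should be confirmed by a fresh amplification before being counted. Failed samples should be reported as unevaluable. Sampling uncertainty with 150 cases, roughly eight percentage points either way at 95% confidence, will probably exceed the technical bias.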